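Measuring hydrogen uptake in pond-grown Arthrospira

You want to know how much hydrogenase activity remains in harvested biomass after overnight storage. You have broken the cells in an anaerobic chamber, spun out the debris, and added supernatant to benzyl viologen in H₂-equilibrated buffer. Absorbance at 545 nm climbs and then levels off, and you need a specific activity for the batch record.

That trace may understate the activity, because hydrogenase in cleared extract can stall within about half an hour even inside a chamber. Desalting followed by a thiol can roughly double the peak rate and keep the reaction going for hours. Repeat the assay as follows, keeping everything anoxic.

1. Wash a 5 mL desalting column with 25 mL of 50 mM phosphate, pH 6.8, containing 10% glycerol. Apply 0.5 mL of supernatant and elute in about 2.5 mL.
2. Measure the eluted protein. Adjust it to 0.5 mg/mL with fresh reduced glutathione at a final 2.5 mM.
3. Mix one volume with ten of H₂-equilibrated buffer at 30°C, giving 1 mM benzyl viologen, and read for about 200 minutes.
4. Report blank-corrected rates for 0–30 minutes, the steepest half hour, and 120–150 minutes, since a lag can distort the opening slope.

The evidence rests on one cyanobacterial species, so run your extract untreated, desalted, and desalted with glutathione. Confirm that neither glutathione alone nor hydrogenase-free extract colors the dye.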